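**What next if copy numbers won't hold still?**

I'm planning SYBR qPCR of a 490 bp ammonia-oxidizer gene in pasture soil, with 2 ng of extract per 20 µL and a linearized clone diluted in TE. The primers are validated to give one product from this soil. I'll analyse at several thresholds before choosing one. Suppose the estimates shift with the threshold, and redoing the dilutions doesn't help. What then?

**Best answer**

Side products are the usual suspect, but your primer validation argues against them.

You are comparing two growth processes running in different environments. If their rates differ, the gap between them depends on where you draw the finishing line.

Your soil wells contain 0.1 ng/µL DNA and your clone wells hardly any. Long products can amplify more slowly in such bare wells, though the reason isn't established. That would cause the drift and exaggerate ammonia-oxidizer abundance, even with a decent standard curve.

Add salmon sperm DNA to the entire master mix at 0.05 ng/µL final, and confirm that blanks stay negative. Pilot 0, 0.025 and 0.1 ng/µL beside it, on high and low standards and a few soils. Get efficiencies from the individual curves in LinRegPCR, and keep the lowest dose that aligns them. Then recalculate across a tenfold range of thresholds. If this was the cause, the drift should shrink.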